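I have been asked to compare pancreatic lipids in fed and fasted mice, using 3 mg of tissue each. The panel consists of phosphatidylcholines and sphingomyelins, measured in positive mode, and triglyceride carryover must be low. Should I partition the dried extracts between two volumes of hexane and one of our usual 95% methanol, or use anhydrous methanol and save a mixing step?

Either way I will throw out a layer and then make claims about the tissue. That skews a result when some of the wanted material travels with the waste. Ceramides do exactly that in this partition: compared with anhydrous methanol, they lose roughly a quarter of their signal at 2% water and more than half at 5%, with no clear dependence on chain length.

But my panel contains no ceramides. Phosphatidylcholine and sphingomyelin favour methanol throughout that range, and water affects them little or helps slightly. Leaving it out would only let noticeable fat through. I will use the usual 95% methanol, 1 mL against 2 mL of hexane, then vortex, centrifuge for five minutes and dry the lower layer for analysis.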